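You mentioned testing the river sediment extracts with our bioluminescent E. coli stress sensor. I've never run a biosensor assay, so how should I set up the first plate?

Use the first plate to check that the sensor responds and to find a nontoxic dose range for two or three extracts. I'm assuming an inducible lux strain, which needs no added substrate.

1. Grow an overnight culture with the appropriate antibiotic. Dilute it 1:100 in fresh medium and grow to an OD600 of about 0.2. Follow the strain sheet for temperature, or use 30 °C, since some lux enzymes fail at 37 °C.

2. Exchange the extracts into DMSO and make six threefold dilutions. Keep the final DMSO at 1% throughout, and record doses as dry sediment equivalents per milliliter.

3. In a white, clear-bottomed 96-well plate, combine 50 microliters of sample diluted in medium with 50 microliters of cells, in triplicate. Fill the outer wells with medium to limit evaporation.

4. Include medium alone, cells with DMSO, an extraction blank and a positive control matched to the promoter. Reasonable starting points are 0.1 micrograms per milliliter mitomycin C for DNA damage, 0.1 millimolar hydrogen peroxide for peroxide stress, or 3% ethanol for heat shock. Keep these bright wells away from the blanks.

5. Add the positive control to some extract wells too. A weaker response there reveals toxicity or light absorption that could hide real induction. If you have a constitutively luminescent strain, run it alongside for the same purpose.

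6. Read luminescence and OD600 every ten minutes for three hours, shaking between reads. Avoid airtight seals, because the reaction needs oxygen.

7. Subtract blanks, using cell-free extract wells for colored samples. Divide light by OD, then by the DMSO control at the same time point.

A dose-dependent rise of at least twofold, repeated on another day, is a reasonable working positive. If light or growth falls, dilute further before calling the sample negative. Elemental sulfur is a common cause of toxicity in sediment extracts, and activated copper removes it.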